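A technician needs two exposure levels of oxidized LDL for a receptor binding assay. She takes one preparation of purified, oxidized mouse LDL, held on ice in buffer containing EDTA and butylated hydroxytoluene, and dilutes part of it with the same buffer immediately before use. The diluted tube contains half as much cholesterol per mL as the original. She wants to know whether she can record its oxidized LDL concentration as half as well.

Oxidized material per mL equals particles per mL times oxidation per particle. Relative to the original tube, write this as T = L × R. Cholesterol gives L = 0.5.

In a living mouse whose LDL secretion is blocked, oxidation continues, and R can approach 2, leaving T near 1. Here both tubes contain the same freshly divided particles, with no cells present and further oxidation inhibited. Therefore R = 1, and T = 0.5 × 1 = 0.5.

The cholesterol reading is sufficient, and she should record half the concentration.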